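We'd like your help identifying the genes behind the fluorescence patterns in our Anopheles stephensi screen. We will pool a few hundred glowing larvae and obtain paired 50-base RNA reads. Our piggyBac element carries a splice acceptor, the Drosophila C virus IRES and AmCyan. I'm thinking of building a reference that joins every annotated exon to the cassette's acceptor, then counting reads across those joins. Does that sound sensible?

Expect that reference to miss transcripts, because this cassette splices at a cryptic acceptor 15 nucleotides before AmCyan, dropping the IRES. Evidence is limited, so let your reads locate the junction.

Search both orientations for exact matches to AmCyan's first 14 bases, once you know the genome lacks them. Keep tags pointing toward mates with at least 47 reporter bases. Trace upstream to where cassette sequence stops, trim it off, and map 15 or more host bases. Use your planned reference separately for the designed junction, which these reads cannot reach.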